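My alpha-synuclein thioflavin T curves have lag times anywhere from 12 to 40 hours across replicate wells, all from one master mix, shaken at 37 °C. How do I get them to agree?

Add one 2 to 3 mm glass or PTFE bead per well, if you haven't already. Alpha-synuclein nucleates erratically at the air-water interface and plastic, and a bead makes agitation and fibril fragmentation much more uniform. I'd start with 70 µM protein, 20 µM ThT and 120 µL per well in a non-binding 96-well plate, shaking orbitally at 600 rpm.

Then check the other likely causes:

- Evaporation and temperature gradients show up as edge wells behaving differently, so map your existing lag times onto the plate. Seal tightly, use the inner wells and fill the outer ones with water.
- Stray aggregates can distribute unevenly even from one master mix. Gel filter the monomer that day and keep it on ice, or at least pass it through a 100 kDa spin filter.
- Bubbles change the interface, so reverse pipette and briefly spin the plate.

If you don't need to study primary nucleation, seeding is the most reliable fix. Add 1 to 5% freshly sonicated fibrils, in monomer equivalents, and run without shaking or beads. A few seeded wells also make a good diagnostic: if they agree, nucleation is your problem, and if they scatter, check pipetting and evaporation.

Unseeded wells may still vary by 10 to 20%, so run at least six replicates and compare half-times, which are more robust than lag times.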